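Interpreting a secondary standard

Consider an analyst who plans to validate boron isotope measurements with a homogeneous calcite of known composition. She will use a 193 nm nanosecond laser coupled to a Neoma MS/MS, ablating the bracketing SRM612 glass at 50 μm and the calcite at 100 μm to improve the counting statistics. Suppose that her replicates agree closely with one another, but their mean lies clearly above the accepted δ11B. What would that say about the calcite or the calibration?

The first suspect is the difference in beam size. On a Neoma MS/MS with a nanosecond laser, carbonate δ11B rises as the sample beam is widened beyond the glass beam. Close replicates offer no protection, because they all share the bias.

A plasma-loading model predicts a fall, and Neptune instruments do show one. An analyst reasoning from either might dismiss beam size and wrongly blame the calcite. The rise may come from coarser aerosol, or from loading that acts differently on this instrument, but the remedy is the same in either case.

First, match the beams to within 10 μm and use the same laser settings on both materials. With both at 50 μm or both at 80 μm, about 4.5 J/cm² and 12 Hz, means should agree with reference values within uncertainty. Reproducibility is typically better than 1‰ once 11B reaches about 40 mV.

Second, test the local set-up, since another unit or tuning may respond differently. Hold the glass at 50 μm and run interleaved triplicates of a homogeneous, boron-rich carbonate standard at about 35, 50 and 71 μm, giving half, equal and double the area. For each size, calculate:

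offset = mean measured δ11B − accepted δ11B

Using the matched result as the baseline would force its offset to zero and conceal any error there. A positive offset at only the largest size points to beam mismatch. The smallest beam is expected to show no detectable bias, although its poorer precision could hide a small one.

Third, investigate any offset that survives matching. Without the pre-cell mass filter, scattered Ca and Ar ions can bias Faraday-cup measurements. Very fast-ablating samples also need a matched-beam check with a standard that ablates similarly.

The analyst should therefore keep the accepted value, replace her unequal beams with 80 μm on both materials, and validate the method at that size.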